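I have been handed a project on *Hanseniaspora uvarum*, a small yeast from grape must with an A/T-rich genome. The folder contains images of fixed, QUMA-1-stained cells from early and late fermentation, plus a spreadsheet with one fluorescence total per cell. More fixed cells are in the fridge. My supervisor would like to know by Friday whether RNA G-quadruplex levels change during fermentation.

Before comparing those totals, I need to know what is glowing. QUMA-1 favours RNA in human cells, yet in fixed *P. falciparum* much of its signal appears to come from nuclear DNA, inflating whole-cell readings. The evidence is slim and concerns another organism, but a small cell with potentially guanine-poor RNA deserves a check.

I will digest the walls and permeabilise the cells so that enzymes can enter. Each time point gets buffer alone, DNase (about 0.12 U/µl), RNases A and T1, and a combined digest, all for one hour at 37°C. Then I will add 1 µM QUMA-1 and DAPI, leaving some cells unstained. DAPI should fade after DNase.

I must match budding stages, because DNA content varies, and separate nuclear from cytoplasmic signal if I can resolve them. My rough sensitive fraction for each enzyme will be (buffer-only − digested)/(buffer-only − unstained). Whatever survives both may be nonspecific or incompletely digested.

Only RNase-sensitive, DNase-resistant signal counts as candidate RNA quadruplexes. If the digests are unfinished on Friday, I will report fluorescence of undetermined origin and leave abundance open.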